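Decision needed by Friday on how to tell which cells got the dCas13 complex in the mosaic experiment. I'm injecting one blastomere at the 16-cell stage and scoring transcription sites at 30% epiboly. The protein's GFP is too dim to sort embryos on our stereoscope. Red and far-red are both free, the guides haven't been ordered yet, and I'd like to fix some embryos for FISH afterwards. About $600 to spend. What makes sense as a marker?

I'd co-inject a red, lysine-fixable 70 kDa dextran, such as the tetramethylrhodamine version, and order the guides without dye. It is bright on a stereoscope, survives formaldehyde and leaves far-red for FISH. One vial should fit your budget.

1. Start with 1 to 2 mg/mL in the mix and inject about 100 to 200 pL. Make the stock in RNase-free water, add it after assembling the complex, and spin before loading.
2. Aim for one of the four central blastomeres, because the marginal ones remain connected to the yolk and can leak.
3. Sort on red, then confirm nuclear GFP on the confocal, since dextran only reports delivery. This size stays largely outside nuclei, which helps with scoring.
4. Fix in 4% paraformaldehyde overnight at 4°C. Pilot one clutch to check that spots are unaffected and that the red survives your FISH protocol, especially methanol and proteinase K.

If you'd rather have a nuclear marker for segmentation, use 20 to 50 pg of H2B-mCherry mRNA, though it may be dim for early sorting and need antibody staining after FISH. If your FISH probes are already red, choose a fixable far-red dextran, provided your stereoscope has a suitable camera and filters. Labeled guides cost more and may be too dim for sorting. If you do order one, put the dye on the free spacer end (5′ Cy3 for PspCas13b), since a dye on the repeat, which the protein must recognize, can abolish labeling.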